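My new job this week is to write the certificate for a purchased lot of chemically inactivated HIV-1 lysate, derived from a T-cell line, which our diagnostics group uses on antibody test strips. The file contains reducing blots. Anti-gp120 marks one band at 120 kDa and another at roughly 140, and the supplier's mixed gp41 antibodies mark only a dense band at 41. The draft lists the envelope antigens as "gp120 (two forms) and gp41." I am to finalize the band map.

What actually identifies the 140 band as gp120? Only its failure to stain for gp41, and nobody has shown that this mixture sees precursor. Such mixtures can give dense free gp41 while overlooking gp160. Size doesn't help me, because gp160 can run at 140. I'll pencil it in as probable precursor.

Above all, I need an antibody against the membrane-proximal external region. I'll check the strain for the 2F5 epitope, then probe at 2 µg/ml, with uninfected cell lysate and a matched amount of reference gp160 in neighboring lanes. Weak specific staining will count if it is on the upper band and absent from the lower. An empty lane counts only if the reference stains.

I'll also take denatured, reduced lysate through complete PNGase F digestion. Anti-gp120 products near 60 and 90 kDa would indicate both proteins, while glycoforms should merge near 60. A GNA blot at 2 µg/ml favoring the upper band would add support.

This behavior is documented for just one clone, so the certificate waits for my results. If they agree, I'll list gp120, gp41 and probable gp160.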